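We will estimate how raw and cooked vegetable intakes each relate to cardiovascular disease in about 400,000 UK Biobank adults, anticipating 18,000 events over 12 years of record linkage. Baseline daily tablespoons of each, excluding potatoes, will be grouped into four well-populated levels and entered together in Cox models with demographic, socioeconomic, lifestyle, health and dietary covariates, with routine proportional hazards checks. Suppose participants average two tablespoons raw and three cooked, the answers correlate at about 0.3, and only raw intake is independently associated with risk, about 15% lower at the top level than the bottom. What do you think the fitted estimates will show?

If this analysis gave the wrong answer despite clean diagnostics, my first suspect would be that the model couldn't separate raw from cooked intake, which proportional hazards checks wouldn't reveal. But a correlation of 0.3 means the two share only 9% of their variance. The variance inflation factor is about 1.1, widening standard errors by about 5%. Serious instability would need a correlation nearer 0.8 or 0.9, and you will have many thousands of people eating plenty of one and little of the other. With 18,000 events across four well-populated levels, the standard error of each top-versus-bottom log hazard ratio should be roughly 0.025–0.03, against a raw-vegetable signal of about 0.16.

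The other thing those checks can't see is error in the tablespoon answers. Misreporting would flatten the gradient relative to true long-term intake and could let cooked intake pick up a little of the raw association. With such modest correlation, that spillover should be a few percent at most, far too little to swap or equalise the estimates. If your 15% describes intake as reported at baseline, the flattening is already included. Residual confounding would matter for claiming that raw vegetables prevent disease, but it doesn't stop the model recovering the association you have supposed.

I expect the fit to show that pattern clearly. The top-versus-bottom hazard ratio for raw vegetables should be near 0.85, with a 95% interval of roughly 0.80–0.90, and that for cooked vegetables near 1.00, with an interval of roughly 0.95–1.06. Cooked intake may look slightly protective when fitted alone and move towards one when raw intake is added. Entering both together, as you plan, is appropriate.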